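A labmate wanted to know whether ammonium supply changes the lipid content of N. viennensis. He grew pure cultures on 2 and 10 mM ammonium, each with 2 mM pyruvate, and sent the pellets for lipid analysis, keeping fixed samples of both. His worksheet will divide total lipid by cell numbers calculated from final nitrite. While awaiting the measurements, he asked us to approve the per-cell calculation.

His denominator could create a false drop in lipid per cell. The richer culture had too little pyruvate, which is expended in scavenging peroxide, so it may have stopped growing while still accumulating nitrite. Overestimating cells by half would make each appear to contain a third less lipid.

He should count the fixed samples and divide by those numbers. To separate ammonium effects from peroxide stress, he should also regrow both cultures with 5 mM pyruvate, meeting the working minimum of half the ammonium, and verify growth by counting through harvest.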